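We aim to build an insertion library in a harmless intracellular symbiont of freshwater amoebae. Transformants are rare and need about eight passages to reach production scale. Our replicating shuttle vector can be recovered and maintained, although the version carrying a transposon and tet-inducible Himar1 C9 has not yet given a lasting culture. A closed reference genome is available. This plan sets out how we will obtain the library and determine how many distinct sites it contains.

Our primary construct will encode Himar1 E137K, retaining glutamine 131, under both tet control and a theophylline riboswitch. Repeating the C9 transformation is unlikely to help if uninduced transposition is removing donors every generation. E137K under dual control survives passage and produces insertions in Chlamydia, but its suitability for our symbiont remains to be checked.

We will accept a construct only if it keeps pace with an empty-vector control through at least eight passages under selection. If it declines while transposon-only and transposase-only controls thrive, we will weaken translation or move to Q131R alone or the wild-type enzyme. The most active stable construct will go forward.

We will test the inducers singly and together, expand the culture, and sequence induced and uninduced portions. The endpoint will be unique transposon-chromosome junctions, since retained plasmid may supply most reads. Recurring sites will be compared across independent transformants to distinguish hotspots from pre-existing clones. Independent inductions will be pooled until the site count plateaus at adequate sequencing depth.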